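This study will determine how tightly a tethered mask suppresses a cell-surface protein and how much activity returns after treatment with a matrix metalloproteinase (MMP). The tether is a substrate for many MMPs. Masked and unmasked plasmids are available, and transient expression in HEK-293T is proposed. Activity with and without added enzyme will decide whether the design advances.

A direct comparison in parental cells could reject a good mask. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can activate this kind of construct almost fully. Because marimastat suppresses that background incompletely, the primary analysis will use cells lacking all five genes.

1. We will first test a length-matched linker cleaved by 3C protease. Enzyme-free activity in the MMP version alone will implicate the host. Activity in both will prompt mask redesign.

2. We will electroporate Cas9 with three guides per gene, sort single cells, and sequence all five loci in each candidate. At least several weeks will be reserved.

3. The chosen clone must produce unmasked protein at parental levels. Any cells used for readout will also be knockouts, since cutting can occur during the assay.

4. Cultures will be transfected at about 70% confluence, switched to Opti-MEM at 24 hours, and harvested at 48 hours. Samples will be split between enzyme and buffer.

5. Any interim work in parental cells will use marimastat from transfection onward, titrated to the lowest nontoxic dose at which background plateaus and removed just before a short digestion. These samples will be regarded as partially masked. GM6001 will not be assumed to perform better.

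6. Signals will be normalized to expression, with leak defined as (undigested − mock)/(unmasked − mock). The design will advance if leak is low and matches the 3C control, and digestion restores approximately unmasked activity.

7. The mask will carry a tag for western blotting. A lower, untagged protein band before digestion will indicate premature cleavage.

Support for this approach is limited, does not show that every deletion is needed, and is mixed across laboratories. We will therefore measure leak in parental and knockout cells side by side, and return to parental cells if their leak proves acceptable.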